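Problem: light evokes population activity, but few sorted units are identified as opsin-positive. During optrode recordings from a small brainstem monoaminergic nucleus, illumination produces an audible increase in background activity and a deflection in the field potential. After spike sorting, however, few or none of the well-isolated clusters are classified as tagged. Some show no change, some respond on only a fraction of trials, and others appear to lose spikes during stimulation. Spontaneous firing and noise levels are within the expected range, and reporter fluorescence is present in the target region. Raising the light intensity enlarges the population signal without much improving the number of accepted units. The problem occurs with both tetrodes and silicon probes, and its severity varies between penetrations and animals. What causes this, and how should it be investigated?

The likeliest cause is synchronous firing: evoked spikes overlap, so the sorter rejects or misassigns them. Stronger light worsens this.

Inspect raw traces and unsorted events in the first 20 ms after each pulse. If compound waveforms appear where clusters lose spikes, reduce power towards threshold and use 1 to 5 ms pulses at 0.5 Hz. Alternatively, desynchronise firing with weak ramps, then compare evoked and spontaneous waveforms.

True silence lasting hundreds of milliseconds instead suggests autoreceptor inhibition, testable with an appropriate antagonist. Unresponsive units may lack opsin or illumination, so check cellular colabelling and fibre alignment. Deflections locked to light onset and offset that persist outside expressing tissue indicate photoelectric artefact, which improves with greater fibre separation.

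In locus coeruleus with opsin confined to noradrenergic cells, also accept units consistently excited by 1 s pulses, since weakly expressing cells charge slowly and neighbours appear to be inhibited. Evidence is mixed, so check in slices that opsin-negative cells aren't excited.

If isolation remains impossible, report multiunit responses and leave untagged units unclassified.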